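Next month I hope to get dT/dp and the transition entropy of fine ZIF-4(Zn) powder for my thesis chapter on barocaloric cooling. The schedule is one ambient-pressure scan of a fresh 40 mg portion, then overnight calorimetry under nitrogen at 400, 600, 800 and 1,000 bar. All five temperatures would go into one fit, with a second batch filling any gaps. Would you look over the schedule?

Add measurements on the recovered powder, because your first scan will stop describing the sample within hours at the highest pressures. Expect its ambient transition to end up about 50 K higher, with roughly a tenth of the entropy change per gram. Long runs produce an inactive dense polymorph, which explains part of that loss. The remainder and the shift probably come from nitrogen staying in the pores.

Bracket the series with wide ambient scans and room-temperature diffraction, and rescan as exposure accumulates. Pair the pressure results with the post-exposure scan. Leave both ambient points out of the slope, since even the recovered one lies below the trend, and check slope and heat with isothermal pressure sweeps.

From diffraction, calculate f = 1 − dense mass fraction − mass fraction of framework that fails to transform on cooling. Report ΔS per total mass and ΔS/f. Borrowing the last fraction from fresh powder makes ΔS/f a lower bound, if the fractions do not overlap.

Exposed batches differ by tens of kelvin, so fit four pressurized points from one batch and give the second its own series.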